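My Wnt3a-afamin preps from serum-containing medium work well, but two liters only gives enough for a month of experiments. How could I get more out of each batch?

My best bet is to co-express afamin in your producer cells. It keeps secreted Wnt3a soluble, and the amount in serum may be limiting. Compare active yield in a small transfection before making a stable line. If that helps, suspension HEK293 cells offer much higher density.

Meanwhile, take three or four harvests from each culture, two to three days apart, while the cells stay healthy. If your serum is heat-inactivated, try the same lot unheated and compare purified yield. Heating at 56 °C appears to damage afamin, leaving less Wnt3a in the complex you want.

Also run a reporter assay on your starting medium, flow-through and eluate. If activity remains in the flow-through, reload it or use more resin. If it disappears later, concentrate less and use low-binding tubes.

Finally, titrate each prep and freeze single-use aliquots at −80 °C. For routine pathway activation, adding R-spondin often cuts the Wnt needed severalfold in responsive cells.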